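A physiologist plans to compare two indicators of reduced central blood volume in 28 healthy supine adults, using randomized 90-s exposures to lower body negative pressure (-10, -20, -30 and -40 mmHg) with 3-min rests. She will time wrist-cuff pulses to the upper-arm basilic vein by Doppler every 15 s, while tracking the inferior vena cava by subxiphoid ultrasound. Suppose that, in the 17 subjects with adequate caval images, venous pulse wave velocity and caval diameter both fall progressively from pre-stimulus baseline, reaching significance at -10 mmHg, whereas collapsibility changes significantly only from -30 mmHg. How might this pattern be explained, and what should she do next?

I start with what suction does: it pools blood in the lower body and lowers central venous filling and pressure. The cava narrows, and as pressure falls in the arm vein, its wall becomes more compliant and carries pulses more slowly. Both measures can therefore respond at -10 mmHg. Collapsibility is a ratio built from two diameters and also depends on breathing effort and probe position, so I would expect it to need a larger stimulus to emerge from the noise.

Could keeping only 17 subjects bias the comparison? Good subxiphoid views favour lean people with little bowel gas, but both methods are compared within the same individuals. Selection would have to change the arm vein's response substantially to mislead her, and I see little reason for that. It mainly limits generalization, and she can check it using the other 11 subjects' velocities.

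I also wonder about reflex venoconstriction, but stiffening the vein would tend to raise velocity, so it would more likely blunt this fall than create it.

I would read the pattern as showing that venous pulse wave velocity tracks mild central volume reduction, much as caval diameter does, while collapsibility is less responsive under these conditions. Next she should analyse velocity in all 28 and directly compare the indicators' responses relative to their baseline variability, since different significance thresholds alone do not establish superiority. She can then test repeatability and individual detection of a real volume change, such as blood donation.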